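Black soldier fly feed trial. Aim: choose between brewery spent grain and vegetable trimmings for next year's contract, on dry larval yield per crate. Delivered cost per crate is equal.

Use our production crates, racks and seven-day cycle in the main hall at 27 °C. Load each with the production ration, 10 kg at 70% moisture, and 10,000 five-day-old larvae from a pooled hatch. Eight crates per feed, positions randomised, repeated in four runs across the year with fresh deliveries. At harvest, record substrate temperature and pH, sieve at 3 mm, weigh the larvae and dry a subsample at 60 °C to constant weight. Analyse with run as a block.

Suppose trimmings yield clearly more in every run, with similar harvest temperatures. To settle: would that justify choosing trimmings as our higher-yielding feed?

The decision concerns which feed gives more dry larvae per crate in this facility, so I need to separate quirks of the trial from differences that would carry into production. Water is my first suspect, since trimmings and spent grain can arrive with different moisture contents. Here both are loaded at 10 kg and 70% moisture, giving 3 kg of dry matter each. Drying the larvae to constant weight also prevents wetter larvae from passing as a better yield.

Heat comes next. Spent grain could self-heat early in the cycle, and similar harvest temperatures would not exclude that peak. But these are the production crates, racks, ration and hall, so any overheating would also happen under the contract. The same holds for acidification, compaction and drainage. They could explain why one feed wins without making the win misleading.

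I also wonder whether harvesting treats the feeds equally. Larvae on grain might grow more slowly, and small ones could slip through a 3 mm sieve. Yet seven days is the real cycle, and larvae too small to recover then add little usable yield. Residue weighed with the larvae could bias the comparison, but twelve-day-old larvae are easy to distinguish from scraps, and feed at this moisture usually becomes friable enough to separate. A clear gap in every run would require substantial, visible contamination, which nothing here suggests.

Could the result reflect a lucky batch? Trimmings vary seasonally, but four runs with fresh deliveries across the year test that directly. The pooled hatch and randomised positions deal with starting stock and rack gradients, while equal delivered cost per crate makes yield a fair basis for choosing.

I would go ahead as planned and, given that result, choose trimmings. I am confident that they would be the higher-yielding feed under your current production conditions, with only the ordinary risk that next year's supply differs from this year's.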